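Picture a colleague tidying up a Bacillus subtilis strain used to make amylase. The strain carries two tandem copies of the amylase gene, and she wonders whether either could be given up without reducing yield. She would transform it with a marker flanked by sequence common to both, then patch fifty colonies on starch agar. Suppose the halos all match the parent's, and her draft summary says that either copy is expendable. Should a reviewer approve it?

Scoring many colonies is the routine approach, but it assumes that both knockouts are among them, and halos cannot show that. In the patA duplication of Streptococcus pneumoniae, which has a strongly transcribed junction, all recovered insertions can sit in the first copy with the phenotype preserved. That skew is unexplained and is only a risk in Bacillus. Still, her cassette fits both copies, so unmapped colonies cannot support her claim.

She should genotype about a dozen clones drawn from several separate transformations. Each needs PCRs that distinguish the two insertion positions and one across the duplication junction, with the parent as a control. Clones with two insertions or no junction should be set aside.

If she finds both classes, she can measure amylase yield in independent clones of each. If she finds one and needs the other, she can try a homology arm unique to the missing position, though success is not assured. Return the summary for mapping, and approve the word "expendable" only for a copy whose verified knockout keeps the yield.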